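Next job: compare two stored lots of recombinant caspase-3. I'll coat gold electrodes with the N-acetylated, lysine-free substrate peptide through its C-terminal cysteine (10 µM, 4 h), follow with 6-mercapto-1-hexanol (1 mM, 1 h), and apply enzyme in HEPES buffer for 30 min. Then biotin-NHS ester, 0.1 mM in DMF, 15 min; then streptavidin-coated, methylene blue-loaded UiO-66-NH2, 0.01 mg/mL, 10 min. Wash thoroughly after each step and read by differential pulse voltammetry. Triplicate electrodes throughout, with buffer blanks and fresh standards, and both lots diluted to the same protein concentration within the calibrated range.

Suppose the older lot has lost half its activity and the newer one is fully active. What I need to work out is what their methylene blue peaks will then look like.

Both lots should give a methylene blue peak at the same potential, roughly −0.2 to −0.3 V against Ag/AgCl near neutral pH. The newer lot will give the taller peak, and the older lot will fall between it and the buffer blank, matching a fresh standard at half the concentration. If the calibration is linear in concentration, its blank-subtracted peak will be about half as high.

The signal rises with activity because the intact peptide has no free amine. Its N-terminus is acetylated and it contains no lysine. Caspase-3 cleavage exposes a new N-terminal amine on the fragment still anchored to gold. Biotin-NHS labels that amine, streptavidin captures the particles, and their methylene blue supplies the current. Half the active enzyme produces fewer attachment sites in 30 min.

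Could biotin or particles attach without cleavage and pass for activity? To hide the difference, that attachment would have to dominate the signal or differ between lots. NHS esters react much more slowly with mercaptohexanol's hydroxyl groups than with amines, while the backfill, short exposure to dilute particles and thorough washing limit sticking. The buffer blanks measure what remains. Any trace of adsorbed enzyme should be similar for both lots, since protein concentrations match. Background should therefore add a small shared offset without changing the comparison.

Average each triplicate and convert the currents to equivalent active enzyme using the fresh standards. Use that curve for the ratio, since a response that follows the logarithm of concentration will drop by a fixed step when activity halves. The newer lot should read close to its nominal concentration and the older lot at about 50% of it.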